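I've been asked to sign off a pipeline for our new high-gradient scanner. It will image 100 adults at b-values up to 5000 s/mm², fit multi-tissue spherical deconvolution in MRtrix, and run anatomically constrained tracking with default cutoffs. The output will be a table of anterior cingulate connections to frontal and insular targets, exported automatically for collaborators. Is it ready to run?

Some entries in that table depend on a weak signal surviving beside a powerful one. A procedure guided by amplitude can drop the weak one without producing any error message.

With lower b-values and smoother reconstructions, the anterior–posterior bundles of the frontal lobe do this to cingulate fibers bound for the insula and ventrolateral prefrontal cortex. Our sharper distributions may help, but I don't know that they will. We could be exporting false zeros.

I'll hold the export and inspect unmodified tracking first. If both lateral routes appear reliably, the pipeline can go ahead. If they're scarce and the crossing is dominated by front-to-back lobes, I'll align the cohort and divide the amplitudes in that region, voxel by voxel and direction by direction, by their across-subject standard deviations. As untested safeguards, I'll floor near-zero deviations and restore each voxel's original total amplitude to keep the default cutoffs meaningful, then refit spherical harmonics and repeat the same tracking.

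This is untested with multi-tissue deconvolution, so I need to see whether probability shifts medial–laterally and whether recovered paths agree with tracer anatomy. Our collaborators will get both corrected and uncorrected tables.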